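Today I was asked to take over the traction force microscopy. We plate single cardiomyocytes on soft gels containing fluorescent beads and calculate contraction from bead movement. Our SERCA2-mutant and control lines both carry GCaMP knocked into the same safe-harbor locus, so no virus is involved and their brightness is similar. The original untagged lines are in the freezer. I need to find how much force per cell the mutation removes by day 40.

These cells will have lived with an added Ca²⁺ buffer throughout differentiation. It could partly treat the mutants and weaken the controls, so sharing a locus does not make its effects cancel. I will thaw the untagged lines and run all four together across several batches. With R as mean mutant force over mean control force, I will report 1 − R from the untagged pair. If R(tagged) / R(untagged) clearly exceeds one, I will suspect masking, though clonal differences need excluding. I have no direct evidence for this mutation, so I must check.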